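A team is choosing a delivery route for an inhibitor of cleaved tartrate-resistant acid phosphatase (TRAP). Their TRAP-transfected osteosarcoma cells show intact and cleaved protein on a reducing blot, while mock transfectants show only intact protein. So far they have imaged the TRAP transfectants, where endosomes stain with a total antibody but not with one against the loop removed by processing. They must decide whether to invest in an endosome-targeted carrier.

Vesicles can be total-positive and loop-negative even in cells with no detectable cleaved TRAP, possibly because folding or a partner hides the loop.

**Do the images justify the carrier?**
They do not yet, because the endosomes might hold only precursor. Blotting exposes epitopes by denaturation and does not reveal where the cleaved protein was.

**Which experiment should precede the decision?**
The team should stain the mock cells, which lack detectable cleaved protein, exactly as they stain the transfectants. Using at least three independent cultures, they should compare the antibodies by 3D Pearson correlation with an endosome marker and by coefficient of variation (100 × SD / mean, in summed stacks of cytoplasm without the nucleus). Knockout cells will check specificity, which matters because masking has only been inferred, in one cell background.

**How should the outcome guide spending?**
A mismatch that persists in mock cells leaves the endosomal form unknown, so the images give no basis for buying the carrier. A mismatch unique to cleaving cells favors it, pending confirmation on blots of isolated endosomes.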